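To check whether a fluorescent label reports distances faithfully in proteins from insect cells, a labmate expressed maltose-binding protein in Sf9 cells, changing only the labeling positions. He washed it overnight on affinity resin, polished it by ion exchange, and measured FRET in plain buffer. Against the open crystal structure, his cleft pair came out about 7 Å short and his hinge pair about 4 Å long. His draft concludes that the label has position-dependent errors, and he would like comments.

Before blaming the label, compare both distances with the closed structure. Closure shortens the cleft pair and lengthens the hinge pair, which is exactly the pattern of these errors.

Wild-type-pocket MBP from mammalian cells can purify closed, apparently carrying an endogenous ligand through washing and ion exchange. Maltose itself binds with micromolar affinity and leaves quickly, but another ligand need not. The evidence is limited even for mammalian cells, so in Sf9 cells this is a possibility to test.

He should add saturating maltose to both samples. If neither moves, he should remake them with W340A, which weakens the pocket and raises the maltose Kd to about 280 µM. He should then titrate and choose the closed condition from occupancy = [L]/(Kd + [L]). About 10 mM gives 97%, whereas 1 mM leaves roughly a fifth empty.

In each state, he should measure donor fluorescence with and without acceptor, correcting with a construct lacking the acceptor site. Only after seeing opposite, saturable changes of roughly the predicted size can he call the buffer sample open and judge the label.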